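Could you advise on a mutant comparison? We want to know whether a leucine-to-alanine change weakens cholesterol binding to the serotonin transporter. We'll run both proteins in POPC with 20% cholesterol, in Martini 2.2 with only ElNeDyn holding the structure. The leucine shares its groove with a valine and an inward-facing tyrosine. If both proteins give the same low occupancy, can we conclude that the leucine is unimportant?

Your comparison relies on a surface whose shape is only partly fixed by the model. When an unsecured piece moves in both arms of a comparison, the shared fault can swamp the difference being sought, and agreement looks like a clean negative.

ElNeDyn links backbone beads, so your tyrosine can rotate into the bilayer without disturbing RMSD. Should it block both grooves, the leucine would have little binding left to contribute to, and you'd wrongly write it off. A flip could also add contacts, so the direction needs measuring.

Check the groove's side chains against the atomistic structure before interpreting either number. In a pilot of a few microseconds, follow the distance from each bulky residue's outermost bead to the core. Confirm any suspect flip against experimental structures and atomistic runs, including runs of the mutant, where movement might be real. Where it is artificial, restrain that distance at its reference value, treating both proteins consistently. Then restart with the ring inward, and keep the restraint through equilibration and all of production.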